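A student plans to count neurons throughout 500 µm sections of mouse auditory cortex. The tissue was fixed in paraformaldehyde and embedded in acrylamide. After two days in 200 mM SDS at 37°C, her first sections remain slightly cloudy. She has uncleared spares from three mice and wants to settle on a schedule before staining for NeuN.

These sections have already had two days of SDS. Labeling is generally best after one to two days and becomes shallower by three, probably through epitope damage, so waiting for transparency could hide central neurons. She should wash them now. Because laboratories report mixed results, she should also clear spares for one, two and three days, stain for 18–24 hours, and image their full thickness identically. The schedule to keep is the one whose background-subtracted NeuN signal extends deepest before falling to half its maximum, provided it remains bright.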